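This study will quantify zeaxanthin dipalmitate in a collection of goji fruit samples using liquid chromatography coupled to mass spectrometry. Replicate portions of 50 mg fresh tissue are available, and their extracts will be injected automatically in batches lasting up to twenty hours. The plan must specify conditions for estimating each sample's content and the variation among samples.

The autosampler will be maintained at 20 °C throughout every batch, because the ester's signal in goji extracts is stable there. We are deliberately departing from the practice of keeping carotenoids cold. At 10 °C, each hour of waiting removes close to a tenth of the signal, which would bias contents downward and create differences between equivalent samples.

Degradation will be addressed through amber vials and butylated hydroxytoluene, an antioxidant that appears to aid stability. It will be included at 0.2% w/v in the first ethanol:hexane extraction and 0.1% in later hexane extractions. Each dried residue will receive 300 µL of methyl tert-butyl ether and 600 µL of ethanol. A tenfold dilution in matching solvent will accompany it, as abundant pigments can overload the detector.

These conditions support acceptable stability for about one day, although injections on consecutive days can still vary by roughly a fifth. We will allow for that scatter when comparing batches. Each batch will be dissolved immediately before loading and started once the tray has reached 20 °C.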